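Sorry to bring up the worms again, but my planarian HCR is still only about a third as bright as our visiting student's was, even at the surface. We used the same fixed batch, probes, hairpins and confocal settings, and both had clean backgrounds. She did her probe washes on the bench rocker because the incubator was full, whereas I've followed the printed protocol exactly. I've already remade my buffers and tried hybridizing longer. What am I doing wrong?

Probably nothing. Her room temperature washes are very likely the difference, since in planarians they can give about three times the signal of 37 °C washes. Formamide wash buffer is much more stringent at 37 °C and can strip weakly bound probes, particularly with AT-rich planarian sequences. Longer hybridization wouldn't prevent that loss.

To check, hybridize one tube of worms at 37 °C and split it just before the probe washes. Wash half at 37 °C and half on her rocker at about 23 °C, four times for 30 minutes each, then amplify and image them together. If the bench half matches hers, adopt her method. Gentler washes can allow off-target binding, so confirm that the expression pattern stays the same. Include a no-probe control and animals that lack the target, such as irradiated worms for a stem cell marker. If off-target signal appears, try 30 to 32 °C.

Also put a thermometer in a tube of water where your samples sit. An incubator running a few degrees hot would make the stripping worse and weaken hybridization too.

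If both halves are dim, suspect reagents or worms that have aged since her run. Try fresh hairpin aliquots first, heating h1 and h2 separately at 95 °C for 90 seconds and cooling them in the dark for 30 minutes, then try freshly fixed animals. Failing that, raise the probe concentration two- to fourfold and ask her what else she did differently, especially in bleaching, permeabilization, amplification time and mounting.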